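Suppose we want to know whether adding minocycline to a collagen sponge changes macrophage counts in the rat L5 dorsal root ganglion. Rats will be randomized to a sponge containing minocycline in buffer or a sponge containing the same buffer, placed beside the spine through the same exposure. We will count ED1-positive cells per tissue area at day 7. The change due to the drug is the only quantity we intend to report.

Write the vehicle group's mean as V = B + S + I, where B is baseline, S is what surgery adds, and I is what the soaked sponge adds beyond that. The treated mean is T = B + S + I + D, with D the change from adding drug.

Buffer-soaked collagen does recruit macrophages at this site, so V − B would overstate S. Separating S from I would take surgery-only rats. Our question, however, concerns only D, and T − V = D whatever the other terms are. We therefore keep the two groups and report their difference with a confidence interval.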